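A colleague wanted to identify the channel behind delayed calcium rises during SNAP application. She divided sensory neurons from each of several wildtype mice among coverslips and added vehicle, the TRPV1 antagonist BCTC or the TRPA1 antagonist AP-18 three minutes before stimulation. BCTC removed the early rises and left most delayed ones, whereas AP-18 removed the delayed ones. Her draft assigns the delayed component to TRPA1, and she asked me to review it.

Her reading is sound. Assigning this component becomes risky when TRPV1 has been genetically deleted, because TRPA1 responses to SNAP can then disappear as well and be credited to the wrong channel. All her cells were wildtype and met the inhibitors only minutes before recording, so that concern does not arise. She should keep the conclusion and report responder fractions and amplitudes against vehicle. Since results with these channels vary among laboratories, she should make the usual check that the pattern holds in each of her preparations.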